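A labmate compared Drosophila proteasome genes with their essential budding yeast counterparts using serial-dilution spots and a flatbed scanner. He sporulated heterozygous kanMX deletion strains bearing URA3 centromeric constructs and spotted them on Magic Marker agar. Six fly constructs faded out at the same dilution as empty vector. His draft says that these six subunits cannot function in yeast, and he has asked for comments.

Spots contain background colonies as well as rescued haploids, so matching endpoints cannot exclude rescue. This selection may miss a third or so of real replacements, sometimes even native genes. Before claiming failure, dissect at least twenty tetrads per construct nonselectively, including native and empty controls. After a week, genotype every survivor, especially runts and third spores. Repeatedly finding ones that tolerate G418, need no uracil, and cannot grow on 5-FOA demonstrates complementation. The fraction is tentative and not every lab sees it, so tally how many verdicts change.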